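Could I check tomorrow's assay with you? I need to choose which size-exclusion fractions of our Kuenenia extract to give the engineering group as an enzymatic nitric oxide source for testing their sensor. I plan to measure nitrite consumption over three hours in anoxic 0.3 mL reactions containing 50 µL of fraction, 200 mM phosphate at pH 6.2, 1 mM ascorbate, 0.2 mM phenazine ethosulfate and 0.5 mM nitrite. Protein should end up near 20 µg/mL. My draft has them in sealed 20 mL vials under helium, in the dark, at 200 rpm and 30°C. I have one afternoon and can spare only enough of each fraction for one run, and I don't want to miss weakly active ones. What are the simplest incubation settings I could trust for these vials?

What could hide a weak fraction? I would worry most about enzyme dying early, since a small nitrite decrease needs the full three hours to accumulate.

Are the chemical conditions at fault? I see no reason to think so. Helium excludes oxygen, darkness protects the phenazine, the buffer is ample, and 30°C suits Kuenenia.

Could such a small reaction dry out? Saturated gas at 30°C holds about 30 µg of water per mL, so the sealed vial takes up 20 × 30 = 600 µg, or 0.6 µL. That is negligible.

Is the shaking harmless? I cannot assume so. Each vial holds only 0.3 mL × 20 µg/mL = 6 µg of protein, with no carrier. Swirling repeatedly spreads it over glass and renews the gas interface, where proteins can adsorb and unfold. Losing even a few micrograms could turn a weak positive into a negative.

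Would I lose anything by stopping it? All the reactants are dissolved, so no gas has to be driven in. Nitric oxide could inhibit the enzyme if it accumulated, but 0.3 mL over roughly 3 cm² gives a depth of 0.3 / 3 = 0.1 cm. The diffusion time is about depth squared over diffusivity, or 0.01 cm² / 0.00002 cm²/s = 500 seconds. Even a somewhat deeper drop should vent into that large headspace well within the incubation.

What would I set tomorrow? I would mix gently once, then leave the sealed vials upright and unshaken, under helium, in the dark at 30°C for three hours. I would include a column-buffer blank, because ascorbate and mediator may consume some nitrite without enzyme. Damage from shaking is only a risk I infer, but I am fairly confident that standing vials will reveal weak fractions at least as well.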